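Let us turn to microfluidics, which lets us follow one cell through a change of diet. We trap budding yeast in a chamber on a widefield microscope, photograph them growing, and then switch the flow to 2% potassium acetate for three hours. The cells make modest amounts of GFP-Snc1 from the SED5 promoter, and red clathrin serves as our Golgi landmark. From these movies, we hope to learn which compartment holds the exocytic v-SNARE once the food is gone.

Change the strain before you load the chamber. At this expression level, starvation leaves Snc1 diffuse in almost every cell, and it releases clathrin from the Golgi, so the compartment would seem to vanish. Yet the paralog Snc2 stays bright on a remodeled trans-Golgi network. Put one GFP on its N-terminus, at its own locus under the same promoter, and check its overlap with a membrane-spanning landmark such as Drs2-3xmCherry. The evidence comes from a single strain background, so run the Snc1 cells in a neighboring chamber to check yours.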